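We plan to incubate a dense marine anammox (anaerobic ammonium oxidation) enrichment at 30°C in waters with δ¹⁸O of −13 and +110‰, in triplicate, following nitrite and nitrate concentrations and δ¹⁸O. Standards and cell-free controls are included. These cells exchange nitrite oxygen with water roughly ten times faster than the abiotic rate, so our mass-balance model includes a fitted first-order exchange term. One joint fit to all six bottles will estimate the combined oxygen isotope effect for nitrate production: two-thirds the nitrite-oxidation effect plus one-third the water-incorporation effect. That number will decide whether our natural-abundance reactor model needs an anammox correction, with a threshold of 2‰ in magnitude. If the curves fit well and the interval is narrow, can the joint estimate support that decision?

The combined effect is a sensible target, since its two components need not be separately identifiable. Standards and cell-free controls address calibration and abiotic exchange, while the nitrite time courses constrain biological exchange in the medium.

The harder issue is whether that nitrite represents what the enzyme oxidizes. Exchange at ten times the abiotic rate points to substantial exchange in or on the cells. Nitrite could therefore equilibrate further with water just before oxidation, without returning to the sampled pool. Reversible nitrite oxidation could also introduce extra water oxygen into nitrate. A first-order term for bulk nitrite captures neither route, so the fit could assign their contribution to the isotope effect.

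The potential error is large enough to matter. Suppose nitrite in the enriched water is 100‰ from equilibrium and undergoes an extra 5% equilibration before oxidation. Nitrate shifts by two-thirds of 5‰, or about 3‰, exceeding the decision threshold. In the light water, where nitrite is probably much nearer equilibrium, the shift would be small. A joint fit could split the difference, leaving residuals that look minor against signals spanning tens of per mil. Tight triplicates could still give a narrow interval, because they share the bias.

Such exchange remains a risk, but the existing design can test for it. A true isotope effect should be the same in both waters, whereas unmodelled water incorporation makes the apparent effect depend on the label.

Good curves and a narrow interval are therefore insufficient on their own. I recommend running the incubations as planned, but estimating the combined effect separately for each water before pooling. Use the joint value only if the estimates agree to well within 2‰ and their intervals fall on the same side of the threshold. Otherwise, leave the reactor correction undecided.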